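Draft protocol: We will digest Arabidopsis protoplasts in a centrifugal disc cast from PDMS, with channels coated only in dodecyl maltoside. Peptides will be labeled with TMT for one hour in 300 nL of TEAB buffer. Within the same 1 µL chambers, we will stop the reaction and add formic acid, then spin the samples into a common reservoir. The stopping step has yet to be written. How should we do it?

Comments: A protein coating would compete for the label, but your detergent coating contains no amines.

The blank in the draft matters more, because it invites copying a tube method into a vessel for which it was never developed. Walls are exposed to every reagent too, and fine channels are easily plugged by gas.

The customary choice would be hydroxylamine. When followed by formic acid, it can bubble and darken PDMS chips, perhaps through its own decomposition. For a spinning disc this is only a suspicion, but the polymer is the same, and a chamber that drained poorly would look like a protein-poor sample. Tris avoids the problem in chips, even alongside TEAB, so I would write the following.

1. Add 100 nL of 200 mM Tris, pH 8, to reach 50 mM.
2. Shake for one hour.
3. Add 400 nL of 10% formic acid to reach 5%, then pool.
4. Before using protoplasts, rehearse these steps on a blank disc, photographing each addition. The chambers should stay clear.
5. In a separate rehearsal, add unlabeled peptide after the Tris incubation. If it acquires tags, lengthen the quench.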